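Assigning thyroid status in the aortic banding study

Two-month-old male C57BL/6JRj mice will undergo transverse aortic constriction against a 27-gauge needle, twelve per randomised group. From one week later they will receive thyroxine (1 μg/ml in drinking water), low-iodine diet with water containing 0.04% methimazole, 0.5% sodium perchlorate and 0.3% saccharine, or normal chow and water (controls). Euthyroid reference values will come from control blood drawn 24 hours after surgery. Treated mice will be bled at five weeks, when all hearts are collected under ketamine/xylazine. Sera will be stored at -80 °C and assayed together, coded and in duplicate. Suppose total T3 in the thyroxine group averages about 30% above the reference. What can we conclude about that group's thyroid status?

This comparison cannot establish that the thyroxine group is hyperthyroid, because the reference is probably abnormally low. A day after major surgery, inflammation and reduced feeding suppress the thyroid axis and lower total T3, often by tens of percent. A fall of roughly a quarter in the controls would make a normal five-week value look 30% high. The thyroxine may well have worked, but coded, duplicate assays cannot separate its effect from recovery after surgery. Bleed the banded controls at five weeks, under the same anaesthetic and at the same time of day, and assign hyperthyroid status if the treated mice show higher T4 and T3 with suppressed TSH.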